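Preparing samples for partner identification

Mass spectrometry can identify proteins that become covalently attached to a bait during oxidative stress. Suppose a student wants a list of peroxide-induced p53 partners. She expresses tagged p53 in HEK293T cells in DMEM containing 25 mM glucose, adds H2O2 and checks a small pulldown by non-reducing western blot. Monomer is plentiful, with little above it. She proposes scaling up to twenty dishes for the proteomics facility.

Change the culture medium before scaling up. High-glucose growth can leave almost no p53 disulfides to identify, probably because glucose-derived NADPH drives their removal. Grow the cells in 5.6 mM glucose DMEM and deliver the peroxide in that same medium. Substituting buffer during exposure alone does not recover the complexes. Because the evidence is narrow and the adaptation period uncertain, first compare both media after overnight and several-day culture, each with untreated controls. Submit material from a condition in which peroxide induces clear, reducible high-mass bands.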